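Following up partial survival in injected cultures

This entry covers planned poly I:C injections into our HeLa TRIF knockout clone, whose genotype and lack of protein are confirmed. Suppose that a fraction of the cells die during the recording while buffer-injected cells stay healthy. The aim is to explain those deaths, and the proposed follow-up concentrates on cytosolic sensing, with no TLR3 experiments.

1. Read the genotype before widening the search. In parental HeLa cells, ignoring the TLR3 adaptor is a mistake, because TRIF cooperates with PKR to produce full, rapid killing even when poly I:C is injected. This clone has no TRIF, so that contribution is already gone.

2. Leave TLR3 out of the explanation. It cannot signal without its adaptor. Whether any injected RNA reaches an endosome therefore makes no difference to this decision, and silencing the receptor would add nothing.

3. Follow marked cells for 12 hours alongside buffer-injected controls. Partial death is expected in this background, and the controls show how much loss comes from the needle.

4. Examine PKR as planned. Stain stress granules to see that it responds, and remove PKR from the clone to test its contribution. HeLa cells lacking both proteins are fully protected, so the remaining death should disappear.

5. State the genotype with the result, so that readers know which cells it describes. Record the loss as TRIF-independent death and proceed with the cytosolic follow-up.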